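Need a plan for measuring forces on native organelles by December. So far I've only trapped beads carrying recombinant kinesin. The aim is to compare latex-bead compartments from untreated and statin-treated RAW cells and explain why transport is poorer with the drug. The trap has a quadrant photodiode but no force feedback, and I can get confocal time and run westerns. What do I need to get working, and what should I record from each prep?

A fixed trap is enough for stall forces. First get untreated phagosomes moving on polarity-marked microtubules in 1 mM ATP, since that's the bottleneck. Try 0.8 µm beads, a 15-minute pulse, a fixed chase and sucrose flotation.

Calibrate each phagosome by power spectrum, starting near 0.08 pN/nm, and check the detector's linear range, as motor teams can exceed it.

From at least three paired statin and vehicle preps, record motile fraction, direction, speed, run length, stall force and duration, cholesterol, dynein clustering (staining patchiness around 2 µm beads), and westerns for dynein, kinesin, Rab7 and LAMP1 per bead. Don't normalise dynein to Rab7: extracting cholesterol from isolated late phagosomes can lower Rab7 while dynein stays but disperses, inflating the ratio. That isn't universal and statins may differ, so check each separately.

Less Rab7 and motor suggests impaired prenylation or maturation, while unchanged motor with weaker or briefer stalls suggests lost clustering, though Rab7 loss could contribute. Geranylgeraniol versus cholesterol rescue helps separate them. If isolated phagosomes won't move within a month, track them in live cells.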